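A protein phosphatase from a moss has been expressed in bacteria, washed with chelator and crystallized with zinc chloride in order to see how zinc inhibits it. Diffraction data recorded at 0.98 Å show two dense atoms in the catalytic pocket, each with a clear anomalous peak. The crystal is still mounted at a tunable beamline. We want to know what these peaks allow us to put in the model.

An atom scatters with the factor f = f₀ + f′ + if″. Ordinary density mainly measures occupancy q times electron count. Since Mn²⁺ has 23 electrons and Zn²⁺ has 28, full manganese resembles zinc at q = 23/28 ≈ 0.8. This matters because manganese from the host can outlast chelation.

Differences between Friedel mates arise from f″, giving a peak height

P(λ) ≈ k(λ) × q × f″(λ),

where k reflects dataset quality. Both metals have appreciable f″ at 0.98 Å, so one peak cannot separate identity from occupancy.

Now measure the same crystal at 1.305 Å, beyond zinc's 1.283 Å edge, and use identical phases and resolution limits. Occupancy cancels:

R = [P(1.305)/P(0.98)] × [k(0.98)/k(1.305)] ≈ f″(1.305)/f″(0.98).

Estimate each relative k by dividing sulfur peak heights by sulfur's tabulated f″. For zinc, R ≈ 0.5/2.5 = 0.2. For manganese, R ≈ 2.1/1.3 ≈ 1.6. Mixtures fall between them.

Iron through copper also give R above one, so fluorescence from a back-soaked crystal must name the element (manganese 5.90 keV, zinc 8.64 keV). Obtain that spectrum and each site's R before final refinement.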